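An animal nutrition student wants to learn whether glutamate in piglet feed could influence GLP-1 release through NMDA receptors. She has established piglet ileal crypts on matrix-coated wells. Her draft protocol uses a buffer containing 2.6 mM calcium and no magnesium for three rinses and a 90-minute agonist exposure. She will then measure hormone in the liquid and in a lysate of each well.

The telling detail is that primary crypts anchored to matrix will be rinsed and incubated without Mg²⁺.

**Why does that matter when calcium is plentiful?**

Removing Mg²⁺ relieves channel block, but crypts can quickly come loose, probably because calcium supports integrin binding poorly. Losses during exposure deplete the lysate and exaggerate percentage release. Support for this is limited to an informal observation, so she must check piglet cultures herself.

**How should she choose her buffer?**

She should rinse in 1.2 mM Mg²⁺ and stimulate in it too, unless a pilot supports less. That pilot takes spare wells through all handling and 90 minutes at 1.2, 0.6, 0.3 and 0.1 mM. She picks the lowest level matching 1.2 mM for crypt retention in marked fields, LDH leakage, basal release and forskolin/IBMX response. Tolerance in GLUTag cells cannot replace this check.

**Which outcomes deserve caution?**

An increase is suspect if crypt counts or total hormone fall, so she should always recount and spin her supernatants. No response is inconclusive, because the remaining Mg²⁺ still blocks many channels.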